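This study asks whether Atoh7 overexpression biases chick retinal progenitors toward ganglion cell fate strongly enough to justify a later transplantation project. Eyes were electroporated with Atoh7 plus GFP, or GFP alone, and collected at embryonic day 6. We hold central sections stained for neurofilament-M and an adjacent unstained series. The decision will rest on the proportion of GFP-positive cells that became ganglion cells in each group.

**Endpoint.** For each embryo, we will divide the number of GFP-positive cells that express Islet1 but neither Prox1 nor choline acetyltransferase (ChAT) by all GFP-positive cells. Prox1 eliminates horizontal cells, while ChAT eliminates early cholinergic amacrine cells, which carry Islet1 without Prox1.

**Rationale.** Neurofilament-M and RA4 appear transiently in ganglion, amacrine, horizontal, bipolar and photoreceptor precursors. A construct that merely promoted differentiation could therefore send us into transplantation with the wrong cells. Filtering by migratory shape or vitreal location would still admit amacrine and horizontal precursors.

**Sampling.** Embryos will be matched by Hamburger–Hamilton stage, since day 6 covers stages 27–31. We will score the full retinal depth in thin confocal planes from 10 µm sections, 300 µm from the optic nerve head.

**Validation.** In each group, Islet1 should be separate from AP2α and largely agree with Hu C/D. These markers lack confirmation by lineage tracing, so proportions will be reported as estimates.

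**Decision.** Transplantation will proceed only if the endpoint increases. More neurofilament labeling alone will not qualify.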